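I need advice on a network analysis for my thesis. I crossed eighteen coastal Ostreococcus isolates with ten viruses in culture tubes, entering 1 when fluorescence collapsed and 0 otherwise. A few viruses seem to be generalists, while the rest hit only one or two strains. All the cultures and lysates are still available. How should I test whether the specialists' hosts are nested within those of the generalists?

Whether a pair shows lysis depends partly on the assay format. Some of your zeros could become ones in soft agarose, especially among less susceptible strains, so an apparent specialist may have a broad range on plates. Nestedness depends on exactly where those zeros lie.

First rerun the whole grid both ways, with common starters, lysates and incubation conditions. For lawns, use growing cells in 0.15% agarose, add two 3 µl spots, and read them at seven days. For tubes, follow fluorescence relative to controls for fifteen days, starting from 10^6 cells and 10^7 particles per ml. Include your existing positives, because lysis occasionally appears only in liquid. Where the answers differ, dilute the lysate serially and look for discrete plaques, since a concentrated spot might clear without propagation.

Then build one matrix per format and test each using the same nestedness metric and null model. If only one is nested, describe that conclusion as assay-dependent. No established correction factor can repair the tube matrix for you.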